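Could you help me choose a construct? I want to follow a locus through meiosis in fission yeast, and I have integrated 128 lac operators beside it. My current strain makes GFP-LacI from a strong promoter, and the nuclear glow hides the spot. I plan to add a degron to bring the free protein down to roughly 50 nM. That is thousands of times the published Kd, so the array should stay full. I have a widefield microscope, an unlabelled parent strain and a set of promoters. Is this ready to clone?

Leave out the degron and express stable protein from a weak promoter. Degradation can remove LacI while it sits on DNA, which acts as an extra off-rate: Kd,app = (koff + kdeg)/kon, where koff, kdeg and kon are the dissociation, degradation and association rate constants. LacI lets go slowly, so a degron can cost you tenfold or more in spot brightness at the same background. The published Kd also greatly overstates binding in cells.

Next, move GFP to the C-terminus, away from the DNA-binding domain, and use symmetric operators. Each can help severalfold below saturation. Excluding nucleosomes offers much less, so leave it until last.

Then set the expression level by measurement.

1. Image a range of promoter strengths with identical settings, using the parent strain to subtract autofluorescence. Analyse each protein variant separately.
2. In each cell, integrate the background-subtracted spot and a surrounding nuclear ring.
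3. Find the plateau where the spot stops brightening as background rises. Assume two molecules per operator there, giving N = 256 for a single copy of your array.
4. Calculate C = N × (ring intensity/plateau intensity)/(ring area × depth of field × Avogadro's number), with the volume in litres.
5. Fit spot/plateau = Cⁿ/(Kd,appⁿ + Cⁿ), letting n vary. If every cell is saturated, report only an upper bound.
6. Choose the lowest expression that comes near saturation.

Check that the plateau scales with operator number and that your concentrations agree with a tagged protein of known abundance. A partly occupied plateau inflates the estimated Kd.

These rough sizes rest on budding yeast and one degron, which may also interfere with binding directly. If you want to know the cost in your cells, compare both proteins at matched background, because half-life alone will not tell you reliably.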